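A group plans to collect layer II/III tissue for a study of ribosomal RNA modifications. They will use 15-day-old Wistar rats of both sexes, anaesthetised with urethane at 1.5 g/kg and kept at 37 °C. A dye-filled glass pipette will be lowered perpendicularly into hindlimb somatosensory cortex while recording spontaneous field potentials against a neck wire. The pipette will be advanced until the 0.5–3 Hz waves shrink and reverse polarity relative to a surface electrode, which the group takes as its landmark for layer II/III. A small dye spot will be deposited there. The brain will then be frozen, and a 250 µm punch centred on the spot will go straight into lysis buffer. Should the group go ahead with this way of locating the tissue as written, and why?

What does the reversal actually mark? It marks where the contributions of current sinks and sources balance. In adult cortex, slow waves commonly reverse within the upper few hundred micrometres, so the idea is reasonable, but that point is not an anatomical boundary.

Will there be suitable waves at 15 days? I expect so, since activity is largely continuous by then and urethane favours slow rhythms. Holding the animals at 37 °C removes cooling as a concern, and I see no reason for sex to move the landmark appreciably.

Could the neck reference or breathing mislead me? Breathing can fall within this band, but an artefact shared by both electrodes should blur a reversal rather than create one. A perpendicular approach also avoids an oblique path through the layers.

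Can I then assume the reversal lies in layer II/III? This is the doubt I cannot dismiss. Dendrites, inhibition and intracortical connections are still maturing at this age, and the balance point depends on where synaptic currents enter. It might sit near layer IV or deeper, or move with anaesthetic depth. Nothing stated ties it to a layer in these pups.

Would a modest offset matter? Layer II/III is only a few hundred micrometres thick, so a 250 µm punch leaves little margin. Would anyone notice? The dye shows only where the pipette stopped, and lysis destroys the anatomy. A consistent error could give reproducible modification profiles from the wrong cells.

I would therefore not go ahead as written. I would first mark the reversal in a few littermates under identical conditions and locate the spots in Nissl-stained sections, adopting the landmark only if the whole punch would fit within layer II/III, and otherwise correcting the depth. I expect a reversal to appear, but I am unsure it will centre the punch properly, and confident that this check is worthwhile.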